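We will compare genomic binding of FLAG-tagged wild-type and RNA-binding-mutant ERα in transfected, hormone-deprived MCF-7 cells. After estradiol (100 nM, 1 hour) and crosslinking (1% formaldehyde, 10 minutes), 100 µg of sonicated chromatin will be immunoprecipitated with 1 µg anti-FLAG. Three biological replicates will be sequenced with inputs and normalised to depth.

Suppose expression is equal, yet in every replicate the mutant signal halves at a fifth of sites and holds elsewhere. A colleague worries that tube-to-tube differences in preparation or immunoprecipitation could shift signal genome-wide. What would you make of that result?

Let's imagine the conclusion proves wrong and work backwards. Could a poor immunoprecipitation have done it? That would lower enrichment broadly, and depth normalisation wouldn't fully repair it. But we need something that halves the same fifth of sites, spares the rest and lands on the mutant in every replicate. Random tube variation is a very poor candidate. A consistent efficiency difference could disproportionately affect weak peaks, so we should plot the change against wild-type peak strength. If affected and stable sites have overlapping strengths, that explanation has little left.

What else would inputs and equal expression miss? Depth normalisation can hide a uniform change, so the stable sites are strictly stable only relative to the whole library. That could alter the absolute numbers, but it cannot create the twofold contrast between site classes. Endogenous ERα could also dimerise with the tagged mutant and carry it to some sites, which would mainly make us underestimate the defect.

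We should therefore read this as a real, selective reduction in mutant occupancy at about a fifth of sites, with the unchanged majority providing a good internal answer to the colleague's worry. We can confirm several affected and stable sites by ChIP-qPCR, adding spike-in chromatin if absolute changes matter. Attributing the loss specifically to RNA binding is a further step, so we would next compare motifs and local transcription between the two classes and check that the mutant binds DNA normally in vitro.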